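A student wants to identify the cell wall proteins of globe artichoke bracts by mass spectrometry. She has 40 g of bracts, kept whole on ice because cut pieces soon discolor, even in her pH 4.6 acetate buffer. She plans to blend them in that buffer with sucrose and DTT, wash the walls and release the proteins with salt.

**Will DTT protect her proteins?**

It probably will not suffice. Darkening suggests phenolic oxidation, whose products attach to proteins, and DTT works poorly in acid.

**What should she blend the bracts in?**

She should supplement her buffer with fresh 10 mM tris(2-carboxyethyl)phosphine (TCEP), which works in acid, 20 mM DTT and about 1% polyvinylpolypyrrolidone, then restore pH 4.6. Support comes only from Marchantia, so she should first compare color with and without TCEP.

**Could she clean up afterwards instead?**

No. Gel filtration leaves the dark products in the sample, so protection must precede blending.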